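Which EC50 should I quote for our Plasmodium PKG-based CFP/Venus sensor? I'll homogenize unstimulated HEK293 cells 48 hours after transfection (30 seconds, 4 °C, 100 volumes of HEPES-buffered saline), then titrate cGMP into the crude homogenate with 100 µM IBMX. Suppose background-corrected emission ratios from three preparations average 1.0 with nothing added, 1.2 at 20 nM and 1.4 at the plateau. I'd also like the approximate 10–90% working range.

The ratio rises by 0.4 overall, so 1.2 is the half-maximal response, reached at 20 nM added cGMP. The question is how closely the added concentration matches what the sensor encounters.

The first source of cGMP is the cells themselves. Unstimulated HEK293 cells make little, and even a generous rough estimate of 10–100 nM inside them becomes 0.1–1 nM after homogenization in 100 volumes. Any carried over on the sensor can dissociate on dilution and be hydrolysed before IBMX is added. Shifting the curve appreciably would take several nanomolar or more in the final homogenate, so endogenous cGMP is unlikely to distort the baseline or midpoint.

The added cGMP could then be lost to phosphodiesterases. IBMX does not inhibit all of them, notably PDE9, but these cells have modest cGMP-hydrolysing activity, diluted here a hundredfold and mostly inhibited. Substantial loss during a prompt titration is unlikely and would show as a ratio drifting back after each addition.

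The surviving cGMP divides between solution and binding sites, chiefly the sensor itself. A rough cell-averaged expression level of 1 µM gives 10 nM sensor, which would hold about 5 nM cGMP at half-saturation with one effective site. That is a modest offset, although very strong expression would enlarge it. It matters mainly if the result is presented as a dissociation constant, in which case an unchanged midpoint after further dilution would be the appropriate check.

The value to quote is an apparent EC50 of about 20 nM in HEK293 homogenate, with a maximal ratio increase of 40%. Assuming a Hill slope near one, the 10–90% range runs from one ninth to nine times the EC50, or roughly 2–180 nM, corresponding to ratios of 1.04–1.36. These three points do not establish the slope, so that range is approximate until the full titration is fitted.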